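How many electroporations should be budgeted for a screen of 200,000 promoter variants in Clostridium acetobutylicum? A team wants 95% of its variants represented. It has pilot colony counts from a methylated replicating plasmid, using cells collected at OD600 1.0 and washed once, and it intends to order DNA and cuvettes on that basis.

Each colony descends from a cell that survived the pulse, established the plasmid and was plated. Thus colonies = E × D × f, where E is transformants per microgram, D is micrograms used and f is the fraction plated.

For L equally abundant variants, N independent transformants give coverage of 1 − exp(−N/L). Reaching 95% takes about 3L, so pulses = 600,000 ÷ (E × D). With 10 µg per pulse, an E of a thousand demands sixty pulses, whereas a million demands one.

Budgeting from the pilot treats E as fixed, but cell preparation can shift it across that range. Harvest at OD600 0.2–0.25. Since this gives roughly a fifth as many cells per millilitre, grow five times more. Wash twice in cold anaerobic sucrose-phosphate buffer, concentrate 200-fold and add DMSO to 10%. Pulse, recover for at least four hours and plate dilutions.

Laboratories report inconsistent gains, so measure E again before ordering. Leave a margin, because division during recovery makes colony counts overstate independent transformants.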